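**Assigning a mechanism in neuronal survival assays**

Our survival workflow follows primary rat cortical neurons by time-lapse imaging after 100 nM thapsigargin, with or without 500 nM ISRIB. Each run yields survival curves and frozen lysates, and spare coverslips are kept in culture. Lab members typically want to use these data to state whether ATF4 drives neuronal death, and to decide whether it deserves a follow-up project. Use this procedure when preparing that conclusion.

1. Establish what ISRIB changed before interpreting survival. At these doses it can partly relieve translational repression with neuronal ATF4 almost untouched. Neither protection nor its absence would then settle ATF4's role.
2. Quantify nuclear ATF4 by MAP2 status at about 6 and 24 hours. Support for neuronal persistence is thin and inconsistent across labs, so confirm it here. Lysates can mislead because surrounding non-neuronal cells do lose ATF4.
3. Add a stressed group receiving the PERK inhibitor GSK2606414 at 2 µM. It should remove most neuronal ATF4, which is why the two drugs cannot substitute for each other.
4. Confirm that your ISRIB suppresses ATF4 in stressed HEK293 cells, to exclude a spoiled aliquot.
5. Assay translation at five hours with a 30-minute pulse of 50 µM homopropargylglycine in methionine-free medium, followed by click detection. Include cycloheximide as a negative control. This reveals activity that ATF4 misses.
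6. Manipulate ATF4 directly, for example by knockdown, before claiming causation. Its persistence in surviving neurons does not prove that it protected them.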